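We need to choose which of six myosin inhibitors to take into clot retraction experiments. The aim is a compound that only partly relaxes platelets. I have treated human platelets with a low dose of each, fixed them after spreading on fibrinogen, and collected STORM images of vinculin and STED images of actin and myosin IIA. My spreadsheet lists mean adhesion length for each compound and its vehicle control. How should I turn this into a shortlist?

Partial relaxation is exactly where adhesion length barely responds, so your spreadsheet could discard the compounds you want. Mild myosin inhibition loosens molecular packing instead. Cluster the vinculin localisations within adhesions using DBSCAN, then calculate cluster area and localisations per cluster area. From STED, obtain background-subtracted integrated actin intensity divided by bundle width, and median myosin IIA cluster intensity. Shortlist compounds giving larger, sparser vinculin clusters and lower values on both STED measures than donor-matched vehicle processed alongside. These indicators are indirect and thinly tested, so confirm your picks on micropost arrays.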